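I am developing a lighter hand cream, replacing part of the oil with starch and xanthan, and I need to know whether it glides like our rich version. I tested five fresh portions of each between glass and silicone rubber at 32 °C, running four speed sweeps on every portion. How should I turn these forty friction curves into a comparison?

Rubbing can break down a thickened cream, so each sweep measures what the previous one left behind. Your lighter formula might start out draggier and catch up only once worked. Discarding the opening sweep as running-in would conceal that.

For each cream, average the five first sweeps at every speed, with their standard deviation. Repeat separately for the second, third and fourth, then compare the creams stage by stage. Whether your formulas change at different rates needs checking, so pool stages only if they agree within replicate scatter for both.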